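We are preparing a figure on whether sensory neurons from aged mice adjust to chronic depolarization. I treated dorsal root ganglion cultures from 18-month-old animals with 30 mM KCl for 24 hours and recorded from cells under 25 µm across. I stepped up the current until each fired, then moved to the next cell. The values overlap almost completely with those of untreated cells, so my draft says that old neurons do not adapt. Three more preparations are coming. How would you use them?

I would spend them on a broader protocol, because more of the same measurement cannot establish your claim. Even young neurons that adapt can keep their step rheobase, the minimum current for a spike. The likely reason is that a sharp onset beats sodium channel inactivation.

Within an hour of washout, measure resting potential and input resistance and set each cell to −60 mV. Give ramps of a fixed 1 s duration, climbing by 10 pA to reliable firing or 1 nA. Verify that most aged controls respond by then. In the same cell, locate rheobase with 1 s steps spaced 10 pA apart, and count spikes at that current and at double, triple and quadruple it.

Build the figure around ramp rheobase and the share of cells responding, using Fisher's exact test for the latter. Neurons that fire only to steps may be the most strongly adapted, so enter them as censored at 1 nA before comparing responders separately. If treated cells need larger ramps or mostly spike once, test recovery after a day in normal medium alongside controls cultured equally long.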